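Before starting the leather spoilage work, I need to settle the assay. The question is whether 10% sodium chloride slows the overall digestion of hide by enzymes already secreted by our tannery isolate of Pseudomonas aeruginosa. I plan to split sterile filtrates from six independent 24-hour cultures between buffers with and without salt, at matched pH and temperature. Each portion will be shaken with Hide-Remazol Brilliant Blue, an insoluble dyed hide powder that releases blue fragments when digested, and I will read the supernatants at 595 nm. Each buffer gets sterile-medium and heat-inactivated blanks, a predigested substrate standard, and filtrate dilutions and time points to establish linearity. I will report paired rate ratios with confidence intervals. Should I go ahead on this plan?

Less blue supernatant in the salted tubes would be read as slower digestion. The issue is whether that could happen while the hide was being digested just as quickly.

Salt could suppress bacterial growth or enzyme secretion, but the filtrates are sterile and are split after secretion has finished. Differences between cultures cancel within each pair, and pH and temperature are matched. None of these offers a competing explanation.

Salt could instead change the dye's absorbance, or precipitate released fragments so that they are removed with the powder. That would imitate inhibition closely. However, the predigested standard in each buffer would show the same loss of signal with no digestion left to slow, so the design separates the two. Differences in spontaneous dye leaching would appear in the sterile-medium blanks. Pseudomonas aeruginosa is known to make coloured pigments, but both portions receive the same filtrate, and the heat-inactivated blanks account for that background.

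A real effect could also be concealed if both reactions exhausted the accessible substrate before being read. The dilutions and time points address this by locating the range in which release is proportional to time and enzyme amount.

The remaining possibility is that salt changes the swelling or accessibility of the hide while leaving the enzymes themselves unaffected. This assay cannot distinguish that from direct inhibition, but it does not need to. The question concerns overall digestion, and hide that becomes harder to attack in brine is still being digested more slowly. For the same reason, there is no need to identify which of the secreted proteases responds. Dyed powder is more accessible than intact skin, so the numerical ratio belongs to this preparation, which is a reasonable model for the question asked.

Each plausible source of a misleading result is therefore either controlled or part of the effect being measured, and six independent cultures provide proper replication for paired rate ratios. Confidence in the design is high, and the work should go ahead as written.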